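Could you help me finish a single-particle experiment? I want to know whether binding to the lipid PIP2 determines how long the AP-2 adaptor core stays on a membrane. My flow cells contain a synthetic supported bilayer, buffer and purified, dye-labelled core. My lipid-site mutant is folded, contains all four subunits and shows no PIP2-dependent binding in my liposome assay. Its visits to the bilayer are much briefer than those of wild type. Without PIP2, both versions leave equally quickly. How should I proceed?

Most people would first compare the dwell times and attribute the difference to PIP2 binding, and here that is right.

That reading becomes risky inside cells, where a fully assembled mutant may also have lost contact with cargo, clathrin or another slow partner. One would then compare partner recovery per complex before crediting the lipid. Your flow cells contain only purified core and synthetic membrane, so there are no such partners to lose, and pull-downs would add nothing. You have also verified the binding defect yourself.

Go ahead with the analysis. Apply identical detection and linking settings to both proteins, and plot the fraction of particles still bound against time since landing. Where a single exponential fits, subtract the bleaching rate, measured on immobilised labelled protein, from the fitted disappearance rate. The reciprocal is the mean residence time. Report an upper bound if visits approach your frame interval, and estimate uncertainty across independent bilayers. You can then state that PIP2 binding prolongs the core's residence on these membranes.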